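Making a sample readable can undo its weakest associations. A protein complex treated with a cross-linker, for example, may be whole in solution yet split on a native gel, possibly because modification loosens a contact. Good material is then discarded. The general danger lies in blaming the specimen for what the analysis did.

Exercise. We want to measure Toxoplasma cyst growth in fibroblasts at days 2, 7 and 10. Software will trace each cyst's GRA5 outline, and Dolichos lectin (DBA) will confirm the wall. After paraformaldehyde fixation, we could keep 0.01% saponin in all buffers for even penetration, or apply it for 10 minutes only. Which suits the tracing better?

Solution. The measurement depends on an attachment surviving a treatment that can break it. Saponin acts as the gel does, and peripheral GRA5 is the weak association. Cysts stripped of their outlines would be rejected by the software, much like the sound complex, leaving a depleted and possibly biased sample.

Which cysts suffer has to be learned by experiment. Sensitivity increases with age, and by day 10 continuous saponin removes about half of the outlines, as though GRA5 had moved inside. Choose the 10-minute pulse, and omit detergent from every subsequent buffer. DBA will not stain pulsed cysts at days 1 to 3, so locate them by transmitted light and confirm them with a bradyzoite marker. Demonstrate the wall on a second coverslip of each age, kept in saponin throughout.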